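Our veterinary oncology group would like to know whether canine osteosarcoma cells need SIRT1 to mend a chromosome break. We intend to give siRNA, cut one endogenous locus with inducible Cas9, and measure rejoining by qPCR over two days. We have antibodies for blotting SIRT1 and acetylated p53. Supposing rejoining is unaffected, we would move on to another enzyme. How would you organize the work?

The usual approach is to confirm knockdown on those two blots and take normal rejoining as a negative, but blots report on the whole culture and miss what reaches the cut. At an engineered break in human breast cancer cells, strong bulk depletion can leave substantial SIRT1 signal by chromatin immunoprecipitation (ChIP), with recruitment just weakened or late. Whether this extends to an endogenous dog locus is unsettled, so treat depletion there as something to measure.

Harvest targeting and non-target cultures before Cas9 induction and at each rejoining time, including the late ones, where delayed arrival would show. As starting conditions, fix at room temperature in 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes. Sonicate, blot a portion, and use the remainder for SIRT1 and H4K16ac ChIP beside the cut, normalized to input.

Move on to your next enzyme when rejoining is unchanged, controls recruit clearly and knockdown cells never do. With recruitment remaining, keep SIRT1 listed as unresolved and try a knockout next, using the same ChIP series.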